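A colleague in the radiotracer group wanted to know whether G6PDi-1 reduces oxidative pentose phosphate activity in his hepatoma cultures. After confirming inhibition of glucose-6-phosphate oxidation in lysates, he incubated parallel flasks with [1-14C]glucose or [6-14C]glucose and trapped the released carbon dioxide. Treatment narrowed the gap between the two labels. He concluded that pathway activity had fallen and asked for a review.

Most people would subtract carbon-6 release from carbon-1 release and compare treatments, which is appropriate here. Trouble arises with FDG, whose oxidised products can rise under G6PD inhibitors despite falling after G6PD knockdown. Evidence on that is inconsistent, so anyone using FDG should check with the fluorinated substrate and individual G6PD and H6PD knockdowns. His tracers contain no fluorine and yield ordinary glucose-6-phosphate, the substrate he already tested. He should normalise the difference to specific activity, cell number and time, compare replicate flasks, and report the decrease as planned.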